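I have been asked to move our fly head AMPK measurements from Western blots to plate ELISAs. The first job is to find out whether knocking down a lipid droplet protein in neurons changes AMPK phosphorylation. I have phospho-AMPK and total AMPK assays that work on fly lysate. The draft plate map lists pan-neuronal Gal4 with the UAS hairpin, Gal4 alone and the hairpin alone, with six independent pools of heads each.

Before filling any wells, I need more crosses. Neurons making a hairpin can push head phospho-AMPK to around two or three times baseline without any fly gene being targeted. If that extra phosphorylation is in the lysate, changing instruments will not remove it. Neither control on my map expresses a hairpin, and a second one against the same gene could carry the same artifact.

My reference will therefore be the same Gal4 driving a GFP hairpin, matched for background, vector, hairpin type and landing site. I will also drive two or three hairpins against unrelated genes to see how much lines vary. All genotypes will share an incubator and appear on every plate at equal protein input.

After normalizing, I will divide GFP by Gal4-only to size the artifact. I cannot borrow the published magnitude, since it rests on sparse, tubulin-normalized blot evidence and may differ for phospho-to-total ratios.

The result I will test and report is knockdown divided by GFP, with its confidence interval. If the knockdown falls among the control hairpins, the question stays open. If it stands well above them, I will check a mutant.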